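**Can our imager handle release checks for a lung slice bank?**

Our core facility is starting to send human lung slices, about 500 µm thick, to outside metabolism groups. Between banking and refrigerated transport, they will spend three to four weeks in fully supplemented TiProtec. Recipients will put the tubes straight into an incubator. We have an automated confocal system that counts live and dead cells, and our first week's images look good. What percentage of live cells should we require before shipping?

**Accepted answer**

Make up the TiProtec without its two iron chelators, and qualify your process by metabolism after rewarming. No live-cell cutoff will do that job. However precisely the confocal counts intact cells, it can give similar scores to slices whose activity differs severalfold.

Your schedule is where deferoxamine and LK 614 become costly. Through week two, metabolism is similar either way. By week three, recipients could get about half the activity they would have had without chelators, and by week four about a fifth.

This has not been widely confirmed, particularly for diseased lungs, so run a mock shipment. Record each donor's fresh Alamar Blue signal and randomly divide punches from the same slice between the two recipes. Keep them cold for the whole banking and transit period, then incubate the tubes for three hours at 37 °C. Assay triplicates and report 100 × (shipped − blank) / (fresh − blank), choosing the recipe that scores higher within donors.

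Ship sooner where possible, as four weeks costs about half the starting activity even without chelators.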